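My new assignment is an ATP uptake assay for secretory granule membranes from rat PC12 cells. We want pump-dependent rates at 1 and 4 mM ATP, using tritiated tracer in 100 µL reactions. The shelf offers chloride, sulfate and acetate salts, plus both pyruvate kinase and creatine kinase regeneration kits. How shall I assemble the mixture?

Whatever supporting ingredients I pick will vastly outnumber the transporter, and in such numbers even weak binders can obstruct a reaction. I remember that benzoate, only a preservative in mouthwash, blunts the antiseptic beside it, probably by associating with it. My anions could likewise blunt uptake, and I'd record that these cells have little transport activity.

That is only a suspicion for rat membranes, but bovine chromaffin vesicles give me specifics. Their uptake is halved by around 3 mM sulfate or phosphate, or 20 µM phosphoenolpyruvate. Chloride has an optimum that rises with ATP, for no established reason, and the crash beyond it isn't accounted for by lost voltage.

I'll therefore take HEPES, magnesium acetate and the creatine kinase kit. Each ATP level gets its own chloride curve, at 0, 2, 5, 10, 15, 20, 50 and 100 mM, with acetate making up the difference and concanamycin blanks throughout. I'll check any decline against potential using oxonol V, and measure rates at each curve's peak.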